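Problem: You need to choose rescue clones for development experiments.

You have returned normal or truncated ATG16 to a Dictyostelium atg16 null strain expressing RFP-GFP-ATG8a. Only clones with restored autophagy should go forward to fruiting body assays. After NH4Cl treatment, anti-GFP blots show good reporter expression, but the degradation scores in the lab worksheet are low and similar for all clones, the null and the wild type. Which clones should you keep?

Likely cause: The worksheet may be scoring free GFP at 27 kDa. Under this treatment, autophagy can yield undivided RFP-GFP at about 54 kDa without any detectable free GFP. Rescued and unrescued clones then look equally inactive.

Remedy: Discard nothing until you have rescored the blots.

1. Retrieve uncropped images covering 20–100 kDa.
2. Verify that the 54 kDa band is recognized by anti-RFP and is stronger in wild type than in the null. This pattern is not established for every construct.
3. Subtract background from the 54 kDa and full-length 70 kDa anti-GFP intensities, then compute I54 / (I54 + I70). Include free GFP above and below the line only if it is present and autophagy-dependent.
4. Keep clones whose values reproducibly approach those of identically treated wild type. The mere presence of the band does not prove rescue, since the null can retain some cleavage.

Confirmation: Image your chosen clones live. Red-only puncta, as a share of red-only plus yellow puncta, should also recover, though not necessarily by the same factor.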